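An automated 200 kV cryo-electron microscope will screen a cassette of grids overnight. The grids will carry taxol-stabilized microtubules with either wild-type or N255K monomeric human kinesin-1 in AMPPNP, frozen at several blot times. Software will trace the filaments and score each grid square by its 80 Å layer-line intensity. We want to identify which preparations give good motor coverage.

Each score arises from density repeating once per tubulin dimer, so it depends on both the number of bound heads and their regularity. N255K produces a weaker line than wild type despite similar-looking decoration, most likely because its heads vary in orientation. The similarity is visual only and limited to this mutant, but a shared cutoff could discard well-coated grids.

We will therefore disable automatic rejection and include a bare-microtubule grid. For each preparation, we will remove disrupted filaments, align the segments and sum a fixed number. Density outside the wall will be compared with wild-type and bare sums acquired at matching settings. Co-sedimentation in the same buffer and nucleotide, with a microtubule-free control, will test binding.

Are the sums certain to reveal hidden decoration? No. Mobile heads can weaken summed density too, and pelleting does not measure coverage on a grid.

Preparations with low density and confirmed binding will therefore return to grid optimization. Those near wild-type density will pass for coverage, whatever their score.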